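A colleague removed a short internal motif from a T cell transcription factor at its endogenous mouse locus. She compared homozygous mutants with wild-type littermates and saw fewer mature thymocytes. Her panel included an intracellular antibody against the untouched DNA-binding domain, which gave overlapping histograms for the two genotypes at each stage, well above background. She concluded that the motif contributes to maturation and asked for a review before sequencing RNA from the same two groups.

The comparison is sound, and she should sequence as planned.

A reviewer's concern with this design is that equal gene copies do not guarantee equal protein. When a deleted region helps a factor repress its own gene, homozygotes can accumulate two or three times the normal amount. The surplus partly makes up for the weakened protein, so even an obvious defect can understate the region's importance. That situation calls for placing the deletion over a null allele and using whichever mutant genotype has protein nearest normal.

Her staining settles the matter. The antibody recognizes a region present in both proteins, the cells were matched by stage, and the signals coincide. Mutant abundance divided by wild-type abundance, after subtracting background from each, is therefore about one. There is no surplus to soften the phenotype, and removing a copy could introduce a shortage.

She should sort equivalent thymocyte stages from homozygotes and wild-type littermates, include the staining in her report, and interpret the differences as the effect of losing the motif at normal dosage.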